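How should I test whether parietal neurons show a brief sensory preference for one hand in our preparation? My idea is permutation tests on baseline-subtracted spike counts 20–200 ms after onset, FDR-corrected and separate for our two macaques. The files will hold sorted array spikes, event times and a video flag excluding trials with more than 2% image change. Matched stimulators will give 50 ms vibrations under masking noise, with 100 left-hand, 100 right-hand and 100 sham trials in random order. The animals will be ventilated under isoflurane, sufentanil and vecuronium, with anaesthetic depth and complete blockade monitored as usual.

A window of 20–200 ms is long enough to include a twitch, a grip adjustment or an eye movement, and parietal neurons can respond to all of them. A 2% image threshold could miss such small movements, so in an awake animal an apparent hand preference might really reflect movement or its sensory feedback. Your animals, however, will be under complete, monitored neuromuscular blockade, which removes those contractions, while anaesthesia makes deliberate planning or orienting implausible. The interpretation does not rest on the video flag, and finer tracking or muscle recordings would add nothing useful.

Other ways to manufacture a side difference are also covered. Matched stimulators address unequal drive, and masking noise addresses sound location. Random order spreads changes in anaesthetic depth, electrode drift and adaptation across conditions, and it justifies shuffling the labels. Stimulator pickup is a greater concern for raw threshold crossings than for sorted waveforms, and nothing here points to it. Isoflurane and sufentanil may weaken responses, so a negative result would say little about the awake cortex, but your question is explicitly about this preparation.

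The statistic does need to express preference itself. A neuron that responds significantly to one hand and not significantly to the other has not thereby shown a difference between them. The relevant quantity is the left-minus-right difference in mean baseline-subtracted count, with sham trials showing whether it reflects excitation or suppression. Your fixed window accommodates both onset and offset responses to a 50 ms vibration, and 100 trials per hand should give reasonable sensitivity. Analysing the macaques separately shows whether the finding repeats without treating neurons as independent animals.

Use the test you propose. Permute left and right labels across trials within each neuron, take two-sided p values, and apply FDR correction across neurons within each macaque. Units that pass can be reported as having a sensory hand preference in that window under anaesthesia.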